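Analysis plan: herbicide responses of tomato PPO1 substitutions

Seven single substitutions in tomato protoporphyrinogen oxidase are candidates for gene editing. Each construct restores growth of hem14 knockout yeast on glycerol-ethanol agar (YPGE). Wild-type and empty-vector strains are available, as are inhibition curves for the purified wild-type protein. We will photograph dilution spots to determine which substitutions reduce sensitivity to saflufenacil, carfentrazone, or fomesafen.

Eligibility. A herbicide will enter the analysis only under conditions that almost eliminate wild-type growth. Otherwise, sensitive and resistant constructs would look alike.

Calibration. Wild type will be exposed to twofold concentration series at pH 3 and pH 6. We provisionally expect to select 500 µM at pH 3 for saflufenacil and 100 µM at pH 6 for carfentrazone. A common medium is unsuitable because acidification helps the former and hinders the latter. Enzyme IC50 values will not serve as doses, since plates may require several hundredfold more. Support for these settings is qualitative and narrow, so our calibration takes precedence. Plates will be inspected for precipitate.

Comparison. For four biological replicates per construct, growth will be expressed relative to herbicide-free YPGE of equal pH and DMSO content, then compared with wild type. Those controls must support every complemented strain and no empty-vector growth.

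Reporting. Fomesafen may fail calibration at both pH values despite its biochemical potency. Any such compound will be reported as not assessable in yeast and tested on purified protein. Plate concentrations will not be used to rank herbicides or predict field performance.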